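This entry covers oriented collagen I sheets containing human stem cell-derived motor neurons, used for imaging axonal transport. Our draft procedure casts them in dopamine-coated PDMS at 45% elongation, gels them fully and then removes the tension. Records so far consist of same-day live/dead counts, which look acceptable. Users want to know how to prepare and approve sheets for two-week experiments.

1. **Remove tension before the collagen sets.** Release after full gelation can kill most embedded neurons within three days while leaving same-day counts reassuring. This is known only qualitatively, from embryonic hippocampal cells at 50% stretch, so motor neurons need their own check.
2. **Time each batch using labelled collagen.** Gelation rates vary. Pick the shortest hold that yields short fibrils and good alignment, usually about five minutes at room temperature. Longer holds may align without sparing cells.
3. **Cast at 30–40% elongation and release on time.** More stretch barely improves alignment. Use ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml. Warm it to 37 °C for 30 minutes only after release, because warmth speeds setting, then add medium.
4. **Approve survival from day 3 onward.** Earlier tests miss delayed death. Run live/dead and metabolic assays against unstretched sheets.
5. **Approve orientation independently.** Survival does not establish alignment. Average cos(2θ) at several depths, measuring fibril and axon angles θ from the perpendicular to the stretch. One is perfect, and zero means no net alignment.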